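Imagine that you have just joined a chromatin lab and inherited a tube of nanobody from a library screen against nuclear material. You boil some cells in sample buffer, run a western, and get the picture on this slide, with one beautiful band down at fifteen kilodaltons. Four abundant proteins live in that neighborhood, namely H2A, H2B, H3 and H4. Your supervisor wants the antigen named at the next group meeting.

Most of you would run one purified histone per lane, and you could get four empty lanes with the right proteins on the membrane. That design assumes one band means one chain. Yet a nanobody can give this picture while recognizing only the H2A–H2B dimer, most likely because the two travel together and reunite as the detergent leaves.

So keep those four lanes, with partners spaced apart, and add three more containing H2A with H2B, H3 with H4, and everything together. Mix equal moles, and keep each histone at the same half to one microgram throughout. Include your extract, and don't improve the gel, because you might lose the overlap.

Suppose only a pair lights up. Blot its members separately, offer each its dissolved partner or plain buffer, wash, and probe. That's an overlay, and the partner should bring the signal back. Then confirm by ELISA that the complex binds and the singles don't, controlling for coating and nonspecific binding.

How common is this? With evidence from one nanobody, we can't say, so run the extra lanes.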